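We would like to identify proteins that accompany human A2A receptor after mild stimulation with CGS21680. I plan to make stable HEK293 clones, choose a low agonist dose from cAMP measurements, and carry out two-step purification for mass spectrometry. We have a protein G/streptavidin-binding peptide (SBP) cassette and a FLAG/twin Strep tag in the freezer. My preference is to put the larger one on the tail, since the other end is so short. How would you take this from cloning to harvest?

Put the tag on the N-terminus, short as it is. In stable HEK293 lines, A2A with the roughly 20 kDa cassette on its tail requires about 20 to 30 times more CGS21680 for half-maximal cAMP than A2A with the cassette in front. A dose that mildly stimulates the N-terminal version would do very little to your proposed line. Tight antagonist binding and a comparable response to saturating agonist would give you no warning.

Hindered coupling to Gs is the likely explanation, although the C-terminal lines also carry less receptor, which may account for some of the difference.

I would proceed as follows.

1. Assemble two protein G domains, a TEV protease site, SBP and full-length A2A, in that order. No added signal peptide is required. Your FLAG/twin Strep tag, at about 5 kDa, also gives potent cAMP responses when placed at the N-terminus, and it too allows two-step purification.
2. Establish stable clones, together with clones expressing untagged A2A as a reference for your dose selection.
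3. Measure surface expression and choose tagged and untagged clones with similar levels, since receptor number affects potency.
4. Run full CGS21680 curves side by side, from baseline to plateau, and repeat them. Fit the half-maximal concentrations. A shift to higher concentrations beyond the variation between repeats and clones is the sign of a tag impairing signalling. Both N-terminal designs appear to signal like untagged receptor.
5. Read your mild stimulation dose from the curve of the clone you will harvest.
6. Expand that clone generously, because recovery is low with either tag.
7. Stimulate, harvest and solubilise the cells. For the larger cassette, capture on IgG beads, release with TEV protease and recapture on streptavidin before mass spectrometry.

The reason for this placement is to keep the receptor responsive at the low dose your question requires. Start cloning with the cassette ahead of the receptor.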